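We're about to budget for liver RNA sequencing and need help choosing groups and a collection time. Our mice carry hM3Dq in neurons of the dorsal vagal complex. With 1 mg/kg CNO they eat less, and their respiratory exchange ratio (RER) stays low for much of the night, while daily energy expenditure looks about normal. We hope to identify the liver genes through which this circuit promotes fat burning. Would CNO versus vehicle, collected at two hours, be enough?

Settle the dose before collecting any tissue. At 1 mg/kg, activation may tip mice into a torpor-like state that lowers intake and RER. Your gene list could then largely describe a cold liver in an animal conserving energy. Normal daily expenditure offers little reassurance, because a dip lasting a couple of hours can vanish in the average. Receptor-free controls would also miss an effect arising from the circuit itself.

First, replot your existing recordings hourly. Then give the mice three days to adjust to the calorimeter and three more for baseline, noting ambient temperature, since ordinary cool housing favours torpor.

Next, compare vehicle with CNO at 0.03, 0.1, 0.3 and 1 mg/kg. Check body temperature just before dosing, at two hours and at 24 hours. From gas exchange in ml/h, derive these hourly values:

- RER equals VCO2/VO2.
- Expenditure in kcal/h equals (3.941 × VO2 + 1.106 × VCO2)/1000.
- Fat oxidation in mg/h equals 1.67 × (VO2 − VCO2).

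The last tests your premise, because RER can fall without fat burning rising when total expenditure drops.

Choose the smallest effective dose at which temperature and expenditure match vehicle. It may be near 0.03 mg/kg, but support for that figure comes from one cell population in male mice, so trust your own titration.

At that dose, withdraw food an hour before a daytime injection and confirm that RER falls past the level where vehicle mice settle. This addresses reduced eating, although delayed gastric emptying may still contribute. Add a conditioned taste avoidance test if you intend to claim satiety.

Finally, collect livers under those same conditions, once the RER difference is established. Treat any high-dose samples as a separate group. If no dose separates the responses, present the genes as accompanying combined changes in fuel use and overall metabolism.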